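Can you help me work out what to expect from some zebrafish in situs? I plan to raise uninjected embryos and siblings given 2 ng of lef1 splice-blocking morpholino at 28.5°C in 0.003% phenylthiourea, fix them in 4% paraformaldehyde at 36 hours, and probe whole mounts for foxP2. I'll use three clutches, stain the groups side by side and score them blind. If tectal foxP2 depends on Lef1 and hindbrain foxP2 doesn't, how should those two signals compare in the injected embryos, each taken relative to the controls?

Tectal foxP2 should be clearly weaker or absent in the injected embryos, while hindbrain foxP2 should look about the same as in their uninjected siblings. The injected-to-control ratio should therefore be well below one in the tectum and near one in the hindbrain.

The morpholino disrupts splicing of newly made lef1 transcripts, and it should still be active at 36 hours. Tectal cells that need Lef1 will then make less foxP2 RNA, whereas hindbrain cells will carry on expressing it. Knockdown is often incomplete, so expect some residual tectal staining and variation between embryos.

You might wonder whether morpholino toxicity or off-target binding could distort this comparison. To overturn the prediction, it would have to substantially lower hindbrain expression too, or restore the tectal signal. A 2 ng dose is modest, so neither is the likely outcome, and the hindbrain gives you a check in every embryo for widespread damage or failed staining. Local cell death could mimic tectal loss, which would matter if you later used the pattern alone to prove Lef1 dependence, but it would push in the direction already predicted.

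Phenylthiourea and fixation are shared by both groups, and side-by-side staining makes their intensities reasonably comparable. Stop the colour reactions together before the hindbrain signal saturates, and score each region separately. Across the three clutches, you should see a faint or missing tectal domain alongside a preserved hindbrain domain.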